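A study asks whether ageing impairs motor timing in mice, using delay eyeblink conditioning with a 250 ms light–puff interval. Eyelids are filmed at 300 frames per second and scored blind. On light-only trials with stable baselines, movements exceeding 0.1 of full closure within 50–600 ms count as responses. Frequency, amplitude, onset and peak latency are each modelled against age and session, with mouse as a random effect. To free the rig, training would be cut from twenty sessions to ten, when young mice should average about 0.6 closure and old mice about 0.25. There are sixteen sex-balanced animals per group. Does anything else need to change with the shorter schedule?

A blink starts as a motor command, becomes an eyelid trace, passes a threshold, and ends up as a latency in your model. The filming loses little along the way. Frames about 3 ms apart are ample for a 250 ms interval, light-only trials keep the puff reflex out, and stable baselines and blind scoring deal with half-closed eyes and scorer expectations.

At the threshold, though, size can turn into time. A young mouse closing to 0.6 passes 0.1 a sixth of the way up, whereas an old mouse closing to 0.25 must complete two fifths of its movement. Imagine both starting at 100 ms and rising linearly to a peak at 250 ms. They cross at 125 and 160 ms, so if that crossing defines onset, identical timing yields a 35 ms ageing effect. Weak blinks can also drop out altogether, leaving old mice represented by their best trials. Peak latency is unaffected by simple scaling, although it is noisier on shallow traces.

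The surviving responses then enter the model, where the random effect handles repeated measurements but cannot remove that bias. Nor can sixteen animals per group, which would just estimate it more precisely. And adjusting for session equates practice, not how much has been learned. Stopping at ten risks comparing well-established young responses with old ones still taking shape, while removing the later sessions in which the old mice might have caught up.

Keeping all twenty would not guarantee a cure, since old mice might plateau lower. Fortunately, young mice should pass through 0.25 on their way to 0.6, so the shorter schedule should already contain comparable responses.

I would cut to ten sessions and change the timing analysis in two ways. Measure onset at a fixed fraction of each response's own peak, and compare onset and peak latency between ages over their shared amplitude range, drawing on the young animals' earlier sessions. A difference that persists would support impaired timing during acquisition. If it disappears, report weaker conditioning without claiming a separate timing deficit.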